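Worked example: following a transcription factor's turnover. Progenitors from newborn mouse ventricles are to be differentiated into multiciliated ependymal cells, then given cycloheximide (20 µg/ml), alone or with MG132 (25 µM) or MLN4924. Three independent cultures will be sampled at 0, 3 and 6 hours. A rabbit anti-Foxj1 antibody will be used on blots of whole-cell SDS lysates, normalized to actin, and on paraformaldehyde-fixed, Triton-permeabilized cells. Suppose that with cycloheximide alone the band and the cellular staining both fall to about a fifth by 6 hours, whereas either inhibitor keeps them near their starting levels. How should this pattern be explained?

Cycloheximide stops translation, so the chase follows existing Foxj1. Could the protein merely be hidden from the antibody? Whole-cell SDS lysis recovers cytoplasmic and nuclear protein and disrupts complexes, so relocation or masking by a partner cannot explain the fading band. A covalent modification would have to conceal the protein in both assays and be prevented by two different inhibitors of degradation, which is implausible.

Foxj1 is being degraded, with a half-life of roughly 2.6 hours if decay is exponential. Protection by MG132 implicates the proteasome, while protection by MLN4924, which blocks cullin neddylation, points to a cullin-RING ubiquitin ligase. These cells need continual synthesis to maintain their Foxj1.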